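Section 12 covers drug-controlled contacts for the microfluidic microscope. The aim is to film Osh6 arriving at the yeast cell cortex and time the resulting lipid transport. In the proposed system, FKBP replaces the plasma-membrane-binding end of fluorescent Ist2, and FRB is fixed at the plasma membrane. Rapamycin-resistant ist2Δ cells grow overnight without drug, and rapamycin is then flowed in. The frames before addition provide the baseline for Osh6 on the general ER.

1. Inspect the drug-free state first. Until rapamycin arrives, Ist2's long disordered linker is anchored at only one end. Ist2 in that condition can mislocalize and form apparent aggregates, which a permanent replacement anchor prevents. Your time course could therefore reflect protein recovery instead of contact formation.

2. Compare several transformants with full-length Ist2 and an ER marker, looking for a smooth nuclear ring. Outcomes differ among labs and tags, so this check decides whether your switch is usable.

3. If signal is repeatedly weak or spotty, rebuild. Neither a native promoter nor a dim colony guarantees healthy protein.

4. For the rebuild, put Ist2 residues 704–761 and FKBP on a dependable ER protein, with about 25–40 spacer residues on the ER side. This retains Osh6 binding sequence without the long free tail. It is untested, so pilot several arrangements.

5. Verify Osh6 recruitment against a binding-site mutant, since correct localization does not prove binding.

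6. Test transport separately with a phosphatidylserine reporter before collecting kinetics.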